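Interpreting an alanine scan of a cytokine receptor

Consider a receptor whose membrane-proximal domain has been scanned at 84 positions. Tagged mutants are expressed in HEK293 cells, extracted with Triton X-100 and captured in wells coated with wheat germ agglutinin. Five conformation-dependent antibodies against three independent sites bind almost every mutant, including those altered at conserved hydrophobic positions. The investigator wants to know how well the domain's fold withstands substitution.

All five antibodies were tested on receptor that had been removed from its membrane and enriched on a lectin. Their agreement therefore describes a single preparation. That preparation may favor certain molecules or alter epitope exposure, and in a sensitive region it can flag far fewer mutants than cell staining does.

Before inferring tolerance, repeat the panel by flow cytometry on fixed, permeabilized cells. Include the apparently normal mutants, especially those at conserved or buried positions. Work in the linear range of each assay and calculate percent binding as 100 × (mutant − mock)/(wild type − mock). Exclude mutants with tag expression below about 40%, then flag possible global misfolding wherever all five antibodies fall below 50%.

Compare replicated calls position by position. Binding retained in both formats supports tolerance, while loss in both suggests misfolding. A split verdict calls for an independent readout, such as surface delivery, because neither format is definitive. Large discrepancies rest on limited evidence and need not affect every domain, so only the comparison shows whether this one is affected.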